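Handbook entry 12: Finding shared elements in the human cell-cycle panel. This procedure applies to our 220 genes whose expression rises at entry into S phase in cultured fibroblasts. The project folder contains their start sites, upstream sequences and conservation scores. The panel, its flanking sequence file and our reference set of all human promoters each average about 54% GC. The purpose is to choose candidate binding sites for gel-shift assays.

1. Read the GC figures first. Unusually AT-rich promoters need an additional search under a genome-wide promoter background, because a matched one can hide AT-rich motifs. This panel matches the reference at 54%, so that concern does not apply.
2. Drop recent duplicates, since they inflate counts.
3. Run MEME on 200 upstream bases, then 500, with the usual flanking background alone. A second model of the same composition would add little.
4. Confirm that established E2F sites appear, to check the settings.
5. Rank candidates by enrichment, position and conservation, because discovery alone does not establish function.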